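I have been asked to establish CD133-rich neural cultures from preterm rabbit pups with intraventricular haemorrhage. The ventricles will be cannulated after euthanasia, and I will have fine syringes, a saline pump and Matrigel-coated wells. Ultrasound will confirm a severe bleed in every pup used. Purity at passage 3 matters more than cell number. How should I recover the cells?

The obvious risk is sampling pups that never bled, but the ultrasound removes it.

With so small a cavity, I am tempted to flush and keep it all. Yet that would mix long-standing fluid with passing rinse. Shed cells probably pile up in the first, leaving the second relatively depleted.

In preterm babies, lavage cultures reach less than half the CD133-positive fraction of those from the initial cerebrospinal fluid. I only suspect this of rabbits, but chasing volume with the pump could cost me the purity I need.

I will therefore aspirate the undiluted bloody fluid gently before connecting the saline, pellet it at 370 × g for 10 minutes, and plate it alone in a small well. Any flush will go into a different well. Comparing the two from the same pups at passage 3 should tell me whether the first draw wins here too, and meanwhile no washings will enter my main cultures.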